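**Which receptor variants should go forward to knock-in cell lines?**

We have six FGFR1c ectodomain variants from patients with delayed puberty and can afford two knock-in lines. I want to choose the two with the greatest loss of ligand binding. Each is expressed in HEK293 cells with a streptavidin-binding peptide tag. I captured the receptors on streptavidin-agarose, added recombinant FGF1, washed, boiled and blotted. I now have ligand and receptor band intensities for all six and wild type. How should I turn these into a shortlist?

**Best answer**

The usual approach is to divide ligand by receptor and rank against wild type, but that assumes the ligand was held by the receptor. FGF1 can bind strongly to streptavidin-agarose itself, and boiling releases both pools into one band. If background equals the specific wild-type signal, a dead variant looks half active. Uneven receptor capture can then scramble the ranking, because you divide that background by different numbers.

Before committing to cell lines, repeat with FGF2. Although more basic, it gives receptor-dependent recovery on this resin.

1. Lyse about two million cells per sample in 50 mM Tris pH 8.0, 150 mM NaCl, 1 mM EDTA and 0.1% Nonidet P-40 with protease inhibitors. Sonicate briefly and clarify.
2. Capture on equilibrated resin for one hour at 4°C. Wash with lysis buffer, then PBS.
3. Add 5 µg FGF2 for one hour at 4°C. You need no added heparin. Treat an equal volume of empty resin identically.
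4. Wash with lysis buffer containing 0.3% Nonidet P-40, then PBS.
5. Elute in Laemmli buffer and blot for FGF2 and FGFR1.

Run wild type and empty resin first. Adjust resin volume and wash number until the empty beads retain much less ligand, since subtraction is unreliable when background dominates. Then score each variant as (ligand on receptor beads − ligand on empty beads) / captured receptor, divide by the wild-type score, and shortlist the two that are reproducibly lowest.

Titrate downward before dismissing any variant as normal. In 500 µL, this dose is roughly 600 nM and could saturate a weakened receptor. Check surface expression separately, because a receptor trapped inside cells can still bind in lysate.

The evidence behind this advice is limited, and the conditions are only a starting point. Incubating FGF1 with your own empty resin will show how much to distrust the existing blots.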